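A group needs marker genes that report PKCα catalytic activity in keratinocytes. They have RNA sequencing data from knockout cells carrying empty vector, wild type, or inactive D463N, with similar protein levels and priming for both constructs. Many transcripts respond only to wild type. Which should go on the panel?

Subtracting mutant from wild type is customary, but it mixes two effects. If wild type contributes catalysis C plus conformational signaling S, and a mutant retains fS, the difference is C + (1 − f)S. This isolates C only when f is near one, which priming cannot establish.

D463N binds ATP over 1,000-fold more weakly than wild type. Inactive D463H loses about 100-fold and mimics or exaggerates wild-type behavior. Therefore, add D463H at matched levels, titrate ATP binding, and shortlist genes neither mutant restores. Findings vary between labs, so check which mutant's turnover tracks wild type in your keratinocytes.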